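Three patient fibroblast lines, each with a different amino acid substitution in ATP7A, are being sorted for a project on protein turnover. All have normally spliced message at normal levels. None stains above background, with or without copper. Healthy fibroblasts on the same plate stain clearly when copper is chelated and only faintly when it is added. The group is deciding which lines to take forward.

Start from the healthy wells. Copper moves ATP7A out of the trans-Golgi network, and the staining fades although the protein remains. Visibility therefore depends on the protein being gathered in one place. It follows that a variant unable to gather there could be invisible at full abundance, even after chelation.

Given their normal message, suspect this in all three lines first. Measure total ATP7A by Western blot, loading equal protein beside healthy and ATP7A-deleted controls. Assign lines with normal bands to trafficking work, and consider only those with reduced bands for the turnover project.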